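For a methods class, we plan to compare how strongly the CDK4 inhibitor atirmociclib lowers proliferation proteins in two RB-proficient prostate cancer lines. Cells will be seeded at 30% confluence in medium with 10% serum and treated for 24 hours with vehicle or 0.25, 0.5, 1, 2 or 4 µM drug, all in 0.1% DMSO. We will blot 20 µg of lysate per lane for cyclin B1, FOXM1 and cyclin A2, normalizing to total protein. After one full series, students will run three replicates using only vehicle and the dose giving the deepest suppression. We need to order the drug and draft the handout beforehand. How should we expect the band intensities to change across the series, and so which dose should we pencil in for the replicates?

CDK4 inhibition should keep RB hypophosphorylated and repress E2F-dependent transcription, lowering cyclin A2, FOXM1 and cyclin B1. The simple prediction is a decline to a plateau, making 4 µM the natural choice. But does the top dose differ from the others only in how much CDK4 it inhibits?

Solvent is matched, and total protein normalization avoids a housekeeping protein that changes with arrest. Starting at 30% confluence in full serum should keep vehicle cells cycling. Twenty-four hours may leave slower cells incompletely arrested, but that would make the decline shallower without reversing the dose order.

Selectivity is harder to dismiss. Atirmociclib prefers CDK4 to CDK6, and any additional CDK6 inhibition at micromolar concentrations should deepen suppression. Other targets need not act in that direction, however. These three proteins report cell cycle position, so an off-target effect that held cells in S or G2, or weakened the G1 arrest, could bring the bands back up. Neither RB proficiency nor a healthy vehicle lane excludes this. It is only a possibility, and I cannot infer a rebound threshold from these facts.

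Would choosing 4 µM gain much? Atirmociclib is a potent inhibitor, so I would expect most of the CDK4-dependent response by about 1 µM. Higher doses probably add little, while making a difference between the lines harder to attribute to CDK4. The lowest doses, meanwhile, risk incomplete suppression.

I would pencil in 1 µM, expecting all three bands to fall over the lower doses and level off around 1 to 2 µM, with a possible partial rebound at the top. I am confident of the initial fall, but only moderately sure where the minimum lies. Mark the dose as provisional until the full series has been read in both lines, and order enough drug to cover replicates at 4 µM should that prove best.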